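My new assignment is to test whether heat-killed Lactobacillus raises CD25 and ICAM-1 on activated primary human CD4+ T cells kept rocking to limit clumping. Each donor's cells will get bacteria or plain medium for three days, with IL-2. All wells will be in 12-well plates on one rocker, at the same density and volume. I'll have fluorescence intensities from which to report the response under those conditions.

I should compare treated with untreated wells directly, donor by donor. Rocking becomes an interpretive problem when someone sets moving cultures against stationary ones and credits the gap to lost contact. CD25 and ICAM-1 can be lower in the moving cells, though not every lab sees the same thing, so that claim calls for checking both in matched plates.

Here, every well shares the rocker and the plate type. Whatever those do to the baseline is already in my medium control, and my question concerns the response in rocked culture. Rocked CD4+ cells remain able to raise both markers in response to bacteria, so the readout suits the job.

I'll feed the wells alike, stain them together and gate on live single cells. For each marker I'll take intensity across that whole gate and calculate log2(bacteria / medium) within each donor. Then I'll report the mean and its confidence interval, reading values consistently above zero as induction by this preparation in rocked culture.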